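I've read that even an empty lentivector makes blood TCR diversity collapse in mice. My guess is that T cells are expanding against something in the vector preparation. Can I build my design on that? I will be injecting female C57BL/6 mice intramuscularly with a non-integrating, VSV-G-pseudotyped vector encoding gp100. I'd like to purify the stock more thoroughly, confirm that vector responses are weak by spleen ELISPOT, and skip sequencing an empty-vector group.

Your explanation is the likely one, but it isn't established. Injection, bleeding or library preparation could contribute, and a cleaner stock would remove none of those. What you can build on is the effect itself: in your system, the first dose lowers bulk blood diversity about tenfold with or without the insert.

A quiet vector ELISPOT won't excuse you either. After one dose, spleen responses are strong to the dominant antigen and weak to the vector even though both groups lose diversity in blood. Tissue, timing or what each assay counts could account for that mismatch.

Make an empty vector by the same process, extra purification included, and give it at the same dose, by the same route, on the same days. Bleed at baseline and around day twelve, with equal RNA input and reads downsampled to equal depth. Then compare the summed frequency of clonotypes above 1%, which should be roughly four times higher with vaccine, and compare β-chain J segments individually. Keep that group whatever the cause, and assign gp100 only the changes beyond it.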